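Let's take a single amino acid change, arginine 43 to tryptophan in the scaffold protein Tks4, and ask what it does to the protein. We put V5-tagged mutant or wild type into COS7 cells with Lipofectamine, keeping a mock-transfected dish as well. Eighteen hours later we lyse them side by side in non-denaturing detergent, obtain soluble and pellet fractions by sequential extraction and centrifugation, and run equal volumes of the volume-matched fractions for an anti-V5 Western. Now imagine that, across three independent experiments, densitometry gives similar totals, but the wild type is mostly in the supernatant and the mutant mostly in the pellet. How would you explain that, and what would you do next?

We have similar totals and volume-matched fractions, so the protein has changed compartments without much change in amount. Arginine 43 lies in the PX domain, which binds phosphoinositides. Swapping it for bulky, hydrophobic tryptophan could disturb that fold and expose sticky surfaces. Simply losing lipid binding would tend to release the protein, so it would not explain the pellet.

Could poor lysis or trapping be responsible? We would need most of the mutant to be carried down while wild type escaped, in side-by-side extractions, three times. General extraction failure should affect both, so this is unlikely. Reprobing for GAPDH is an easy confirmation.

We should also ask whether pelleting means aggregation, since tight cytoskeletal binding can look the same. That is possible, but a new, nearly quantitative attachment is less likely than misfolding after this substitution. Overexpression may exaggerate the extent, although similar wild-type levels show that the mutation makes the difference.

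Our best explanation is therefore that R43W misfolds Tks4 and drives it into detergent-insoluble aggregates, depleting the soluble scaffold. Next we would stain for V5 in intact cells, looking for puncta or a juxtanuclear aggresome beside the centrosome, with ubiquitin and a vimentin cage. If nocodazole during expression leaves scattered puncta in place of one inclusion, that supports microtubule-dependent collection of aggregates. We would then lower expression to see whether the mutant still aggregates or is instead degraded.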